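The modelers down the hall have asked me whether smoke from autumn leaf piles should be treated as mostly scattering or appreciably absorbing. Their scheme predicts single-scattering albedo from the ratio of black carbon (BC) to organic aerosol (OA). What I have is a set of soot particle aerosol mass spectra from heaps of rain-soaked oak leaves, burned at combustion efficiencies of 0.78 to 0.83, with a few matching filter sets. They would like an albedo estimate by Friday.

The tempting route is to total the carbon clusters and feed that straight into their scheme. For these smoldering heaps, that could exaggerate BC by a factor of about ten and make the modeled smoke much too dark. The laser seems to manufacture char from organics, and it shows up from C₅⁺ upward. Even a five-ion total would catch the biggest piece.

So only C₁⁺–C₄⁺ go into my input. After tying C₁⁺ to C₃⁺ through the calibrant ratio, I'll divide their nitrate-equivalent sum by collection efficiency and by a relative ionization efficiency for that ion set. Dividing by OA from identical laser-on windows gives the number for the albedo calculation.

I also want C₅⁺–C₂₅⁺ fitted, clear of C₂H₄O₂⁺, to see whether their share nears 90% at low combustion efficiency.

The cutoff has a narrow evidence base. Friday's estimate stays provisional until I've checked BC/OA against the filters, using thermal-optical elemental carbon over 1.8 times vapor-corrected organic carbon. I'll also ask whether their scheme covers brown carbon, since organics can absorb too.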